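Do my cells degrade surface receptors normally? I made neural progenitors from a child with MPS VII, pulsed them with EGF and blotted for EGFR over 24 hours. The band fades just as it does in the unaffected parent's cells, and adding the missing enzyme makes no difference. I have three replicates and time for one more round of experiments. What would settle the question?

Most people would run more EGFR replicates, but those cannot reveal a defect specific to another cargo or stage. Differentiate the cells into neurons and add CAR, a receptor internalized through lipid rafts. Its degradation can fail only after differentiation, and recover with enzyme, while EGFR stays normal.

Pulse parental, patient and treated patient neurons separately with EGF or recombinant canine adenovirus type 2 fiber knob. Chase until parental cells show clear loss, then compare each receptor/actin ratio with its baseline. Persistence of CAR alone indicates a cargo-selective defect. This pattern rests on little evidence, so confirm it across differentiations.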